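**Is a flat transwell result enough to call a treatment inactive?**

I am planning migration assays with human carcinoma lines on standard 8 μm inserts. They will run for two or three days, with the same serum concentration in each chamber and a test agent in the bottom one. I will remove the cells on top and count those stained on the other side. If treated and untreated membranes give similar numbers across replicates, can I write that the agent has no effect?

**Best answer:** Not from the membranes alone. Over that period, with serum in each chamber, carcinoma cells go through the filter and fall into the well underneath, where membrane staining never sees them. Agents that weaken cytoskeletal anchoring make more of them fall. Latrunculin B and TGF-β1-blocking antibody both raise the number on the well floor, and either can leave the underside number unchanged. More replicates of the membrane count will not recover those cells.

Hold on to the bottom plate when you process the inserts. Aspirate it, fix the floor in 70% ethanol, rinse twice with PBS, and count eight randomly chosen fields at 100× magnification. This picks up settled cells, though not floating ones.

A higher floor count shows an effect without telling you its cause, since an agent may also promote crossing, or survival and growth down there.

Show floor and underside data for treated and untreated wells from three independent experiments, and write "no detectable effect" only when neither count changes.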